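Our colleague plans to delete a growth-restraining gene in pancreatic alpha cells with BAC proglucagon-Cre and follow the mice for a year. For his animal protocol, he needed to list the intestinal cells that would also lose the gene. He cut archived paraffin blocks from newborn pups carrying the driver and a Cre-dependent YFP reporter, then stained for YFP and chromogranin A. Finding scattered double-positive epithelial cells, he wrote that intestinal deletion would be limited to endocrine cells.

Those blocks cannot support his statement. The line also marks mesenchymal cells inside villi that contain no proglucagon. They are undetectable at birth and form clusters by about weaning, so his ageing mice could carry mutant stroma for most of their lives. Losing a tumour suppressor there can apparently produce large polyps, though little is known about other kinds of gene.

He should start again with adults of the age he will study, including the proximal duodenum and many villi per animal. The lamina propria needs its own tally. Alongside YFP he should stain GLP-1, vimentin and α-smooth muscle actin, using both of the latter because the cells vary in which they show. Chromogranin A, even backed by neuronal and leukocyte stains, would leave them nameless. An elongated core cell with either mesenchymal marker and no GLP-1 counts as stromal.

His protocol should report the fraction of villi with labelled cores. He should also repeat the tracing in knockouts, where deletion may expand this population.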